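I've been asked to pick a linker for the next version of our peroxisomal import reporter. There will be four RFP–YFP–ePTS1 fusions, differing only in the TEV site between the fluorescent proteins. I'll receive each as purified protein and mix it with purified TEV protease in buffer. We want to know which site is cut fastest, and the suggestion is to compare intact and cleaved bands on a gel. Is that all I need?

This construct does make me pause. When it is expressed in glucose-grown yeast and import competes with cytosolic TEV, band ratios are a poor guide to tag quality. PTS1 and ePTS1 give the same blot while differing about tenfold in peroxisomal RFP enrichment at high protease. For that question I would compare peroxisomal and cytosolic brightness.

My tubes, though, will hold only purified proteins and buffer. There is no organelle and no import step, and the tag is just a passenger. Cleavage is the very thing I want to quantify, and a gel reports it directly. The suggested plan is sound.

1. I'll measure the concentration of each fusion and bring all four to the same molarity in one batch of reaction buffer.
2. I'll run a short pilot to find a protease dose that leaves the fastest substrate only partly cut at the early time points. If everything is finished by the first sample, I can't rank anything.
3. I'll start triplicate digests at 30 °C from a single protease stock, keeping an enzyme-free tube of each fusion to reveal background breakdown.
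4. At 0, 5, 10, 20, 40 and 60 minutes, I'll move equal aliquots into SDS sample buffer and heat them straight away.
5. I'll separate the samples by SDS-PAGE, stain with Coomassie and quantify bands within the linear range. The two products and the protease are similar in size and may overlap, so I'll take the ratio of the full-length band at each time to its time-zero value. One minus that ratio is the fraction cleaved.
6. I'll plot fraction cleaved against time and compare the early slopes, using the replicates to judge whether the differences exceed the scatter.

I'll go ahead with the gels and choose the site with the steepest initial slope.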